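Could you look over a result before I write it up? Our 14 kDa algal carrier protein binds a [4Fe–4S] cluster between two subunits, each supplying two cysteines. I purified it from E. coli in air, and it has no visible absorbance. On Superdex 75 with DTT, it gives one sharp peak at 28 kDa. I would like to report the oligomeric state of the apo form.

Leave it unassigned for now. A colorless metal such as zinc could be joining those cysteines, even in DTT. Incubate an aliquot overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, and rerun it against untreated protein at equal concentration. Run a folded cysteine-to-alanine mutant both ways too. Then remove the chelator and rebuild the cluster anaerobically. Report an apo monomer if stripping splits the dimer, cluster restores it, and the mutant stays monomeric throughout. Precedent is thin, so measure metals before and after stripping.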